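The logrank test is meant to tell whether two groups survive differently. Yet in nematodes kept at 25°C, diet mainly changes early deaths, and later deaths can dilute or offset the difference until the test misses it. Any summary can bury a change confined to one of its ingredients.

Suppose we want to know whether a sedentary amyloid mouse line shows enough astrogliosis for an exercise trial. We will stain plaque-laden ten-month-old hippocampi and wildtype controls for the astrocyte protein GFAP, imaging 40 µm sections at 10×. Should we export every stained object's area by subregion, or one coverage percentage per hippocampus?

The percentage pools places as the test pools ages. Astrocytes clustered at plaques carry the effect, like early deaths, while those elsewhere may lose GFAP and offset it. Total coverage can even fall below wildtype despite clear focal astrogliosis, and a suitable line would be rejected.

Choose the fuller export. Laboratories differ, with most finding increased totals, so check the direction yourself. Apply one fixed threshold for total coverage, then size-filter that mask for clustered coverage. Start with objects of at least 1400 µm², and fix the cutoff once pilot images show that it keeps clusters and drops most lone cells. Report both percentages for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, because they can move in opposite directions.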